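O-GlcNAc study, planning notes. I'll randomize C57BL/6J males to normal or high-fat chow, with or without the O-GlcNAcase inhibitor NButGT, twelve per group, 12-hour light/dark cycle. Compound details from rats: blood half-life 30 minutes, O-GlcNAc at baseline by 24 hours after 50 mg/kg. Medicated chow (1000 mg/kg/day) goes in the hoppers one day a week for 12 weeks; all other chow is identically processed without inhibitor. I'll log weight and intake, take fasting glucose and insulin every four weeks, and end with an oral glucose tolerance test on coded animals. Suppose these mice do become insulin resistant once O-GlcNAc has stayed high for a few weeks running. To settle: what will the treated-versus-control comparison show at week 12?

The effect requires weeks of continuously high O-GlcNAc, but the mice get inhibitor on only one day in seven. With a 30-minute half-life, even a dose twenty times larger buys only about four extra half-lives, or roughly two hours, and here that dose is spread across a day's feeding. Mice are unlikely to clear it much more slowly than rats. O-GlcNAc should therefore return to baseline within about a day of removing the medicated chow, leaving roughly two days elevated and five days normal each week. Twelve separate pulses never produce the sustained elevation required.

To test the idea, I need medicated chow available every day, inhibitor in the water during fasts, and tissue blots from spare animals at the daily feeding trough to confirm that O-GlcNAc stays high.

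As planned, week 12 should show essentially no treated-versus-control difference in fasting glucose, insulin or glucose tolerance on either diet, although high-fat feeding will have its usual effect. That would be a false negative caused by the weekly dosing schedule.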